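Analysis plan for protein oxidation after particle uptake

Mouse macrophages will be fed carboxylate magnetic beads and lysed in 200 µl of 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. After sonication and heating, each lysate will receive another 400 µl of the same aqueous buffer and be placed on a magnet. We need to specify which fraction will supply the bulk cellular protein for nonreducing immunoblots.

We will analyse the supernatant, where the detergent-solubilized protein is expected to remain.

That expectation would fail if ethanol were added to about half the volume or more. Under those conditions, which are used in SP3 cleanup, denatured protein collects on carboxylate beads despite their like charges, and roughly nine tenths can leave solution even at pH 6.0. Our lysates, however, are diluted only with aqueous detergent buffer. Nothing drives aggregation, so the ordinary reasoning holds: SDS keeps proteins dissolved and negatively charged, with little attraction to the negative beads.

Each tube will stand on the magnet until clear, and the liquid will be moved to a fresh tube. Protein will be measured with a detergent-compatible assay against standards made in lysis buffer. Recovered mass will be calculated as concentration multiplied by collected volume, and equal masses will be loaded without reducing agent. Cells given no beads will be handled identically as the biological control. The beads will be discarded, and no correction for bulk protein capture will be applied.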